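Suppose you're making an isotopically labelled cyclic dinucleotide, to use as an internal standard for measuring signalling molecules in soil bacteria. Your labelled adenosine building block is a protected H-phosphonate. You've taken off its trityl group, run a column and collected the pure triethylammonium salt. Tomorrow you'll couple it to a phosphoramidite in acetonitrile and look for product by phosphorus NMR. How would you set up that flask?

Most of you would reach for an activator. But that salt may hardly dissolve in acetonitrile. You can pile in pyridinium trifluoroacetate, or swap to ethylthiotetrazole, and your expensive nucleoside will still be sitting on the bottom.

So give it the detritylation treatment anyway, assuming its protecting groups can take acid. Per millimole, dissolve it in 12 mL of dichloromethane, then add ten equivalents of water and 12 mL of 6% dichloroacetic acid in dichloromethane. Stir for ten minutes and add eighteen equivalents of pyridine. Evaporate, and co-evaporate three times with dry acetonitrile. Resist cleaning it up! The pyridinium dichloroacetate you've just made is probably your activator.

Now watch whether it dissolves in dry acetonitrile at about 0.4 molar. Do look, because this advice rests on little evidence. If it's clear, add 1.3 equivalents of amidite, diluting to about 0.1 molar, with no other activator. After ten minutes, and before oxidizing, look for your new phosphite near 140 ppm and the surviving H-phosphonate around zero to six.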